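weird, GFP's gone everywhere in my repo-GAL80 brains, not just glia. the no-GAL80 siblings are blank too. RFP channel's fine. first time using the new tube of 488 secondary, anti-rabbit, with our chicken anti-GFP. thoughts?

It's the secondary: anti-rabbit won't recognise your chicken primary, which explains why the siblings are blank too. You need anti-chicken IgY 488, and you can probably rescue these brains.

1. If they're mounted, float the coverslip off in PBS, then wash three times for 20 minutes in PBS with 0.3% Triton.
2. Block for 30 minutes and add anti-chicken 488 at 1:500, for one or two nights at 4°C. The primary should still be bound.
3. Wash, remount and check the no-GAL80 siblings first, as they're your positive control.

If you have no anti-chicken, restain with a rabbit anti-GFP and the new tube, provided no other primary is rabbit. Should the siblings stay blank, look for native GFP in a freshly dissected brain to check that the reporter is there.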